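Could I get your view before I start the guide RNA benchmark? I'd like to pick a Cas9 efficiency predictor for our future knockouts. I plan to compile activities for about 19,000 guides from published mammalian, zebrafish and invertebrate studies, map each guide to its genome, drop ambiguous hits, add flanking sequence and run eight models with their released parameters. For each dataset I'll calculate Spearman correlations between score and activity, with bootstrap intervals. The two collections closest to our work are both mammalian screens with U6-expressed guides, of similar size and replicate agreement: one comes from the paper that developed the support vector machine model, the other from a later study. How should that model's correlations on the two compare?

Similar size, promoter and replicate agreement would ordinarily suggest similar correlations. However, the released support vector machine was presumably fitted to guides from its own paper, so scoring that collection partly measures recall of its noise and assay-specific quirks. Only the later screen tests prediction.

The size of this effect can be roughly estimated. With 2,000 guides, sampling error on a correlation is about 0.02. Fitting around 100 sequence features to that many guides raises explained variance by about four percentage points in the training data and lowers it similarly in new data. An underlying correlation of 0.45 would then appear as about 0.49 and 0.40. Regularisation could narrow the gap, while a flexible kernel or screen-specific biases could widen it. That is enough to reorder closely matched models, and bootstrapping will not reveal it, because every resample contains training guides.

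The model should therefore correlate noticeably better with its own paper's collection, plausibly by 0.1 or more, and the later study is the better guide to future knockouts. Before ranking, identify the training guides for all eight models, including any reused in later libraries, and compare the models on U6 mammalian guides that none of them has seen.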